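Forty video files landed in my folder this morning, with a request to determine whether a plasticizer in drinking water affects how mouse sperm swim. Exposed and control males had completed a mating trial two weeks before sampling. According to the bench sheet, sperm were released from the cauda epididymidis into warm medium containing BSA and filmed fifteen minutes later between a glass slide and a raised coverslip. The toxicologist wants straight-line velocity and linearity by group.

The cells came from the cauda and went into albumin, which settles my question about the glass. Had they been recovered from females during the mating trial, I would expect most to be pinned by their heads regardless of BSA. Such cells thrash without advancing and make a sample look slow, and I would have asked for new recordings on a nonadhesive surface tested with fresh ejaculated sperm.

These sperm were never ejaculated, though, and the males' earlier matings do not change that. Only a small share of epididymal sperm adhere in this kind of medium. There is no reason to coat anything or repeat the filming.

I'll run the standard analysis with identical settings for all forty files, making my usual check that the tracks follow real cells. For each motile sperm I'll take straight-line velocity and divide it by curvilinear velocity to obtain linearity. Then I'll average within each male and compare exposed animals with controls, giving the toxicologist the differences and their confidence intervals.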